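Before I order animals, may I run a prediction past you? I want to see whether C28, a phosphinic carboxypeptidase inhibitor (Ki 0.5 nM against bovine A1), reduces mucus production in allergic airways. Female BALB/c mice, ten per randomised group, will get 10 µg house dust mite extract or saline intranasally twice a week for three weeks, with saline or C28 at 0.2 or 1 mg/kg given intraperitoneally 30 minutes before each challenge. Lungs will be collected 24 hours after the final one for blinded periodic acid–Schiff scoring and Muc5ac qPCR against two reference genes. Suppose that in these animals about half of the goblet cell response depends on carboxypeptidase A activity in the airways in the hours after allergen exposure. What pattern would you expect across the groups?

Your premise sets a ceiling of about half the induced response, so the question is how close C28 gets to it.

I would first ask whether enough reaches the lung in time. Assuming a molecular weight of roughly 500, 1 mg/kg is about 2 µmol/kg, which would give several micromolar if spread through extracellular fluid. The lower dose would give roughly 1 µM. Small soluble compounds are generally absorbed from the peritoneum within minutes, and the phosphinic group resists hydrolysis. Even if only 1% were free at the target, you would have roughly 20 times the Ki at the low dose and 100 times at the high dose. Too little inhibitor at 30 minutes is therefore unlikely. Renal clearance could erode cover over the following hours, affecting the low dose first.

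The other uncertainty is that your Ki is for bovine A1, whereas the likely airway target is mouse mast cell CPA3. These enzymes share their zinc catalytic machinery and preference for hydrophobic C-terminal residues, so an inhibitor mimicking the transition state should carry over reasonably well. Potency would probably have to fall a hundredfold or more to lose the high-dose effect, which is possible but not what I would expect. Released enzyme is also accessible without the compound having to enter cells.

I would expect almost no PAS-positive cells and low Muc5ac in saline-challenged mice, marked increases in both with mite extract plus vehicle, and intermediate values with C28. At 1 mg/kg, the goblet cell increase above baseline should fall by something approaching half, roughly 35–50%. The 0.2 mg/kg group should look similar or somewhat less protected, and you may not resolve the two doses. Muc5ac should move in the same direction, though not necessarily by the same fraction. Both treated groups should remain clearly above the saline controls.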